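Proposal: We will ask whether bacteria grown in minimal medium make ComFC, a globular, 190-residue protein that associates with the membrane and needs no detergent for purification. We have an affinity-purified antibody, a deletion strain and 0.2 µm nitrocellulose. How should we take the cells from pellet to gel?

Review: Many would fear that so small a protein will pass through the blot, but your pore size suits it. The open choice is the sample's temperature history. Conventional heating or freezing spares some structures and silently ruins others. Certain virophages, small viruses that depend on giant ones, reportedly lose infectivity in ordinary frozen stocks, for unknown reasons. Your convention would be boiling, and it could persuade you that this medium silences ComFC.

Limited evidence shows that boiling in SDS can leave ComFC undetectable, soluble though it is. Sonicate both strains on ice with protease inhibitors and add reducing Laemmli buffer. From the first gel, run equal aliquots held at room temperature for 10–15 minutes or at 95 °C for five. Continue with whichever gives the stronger band unique to the wild type.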